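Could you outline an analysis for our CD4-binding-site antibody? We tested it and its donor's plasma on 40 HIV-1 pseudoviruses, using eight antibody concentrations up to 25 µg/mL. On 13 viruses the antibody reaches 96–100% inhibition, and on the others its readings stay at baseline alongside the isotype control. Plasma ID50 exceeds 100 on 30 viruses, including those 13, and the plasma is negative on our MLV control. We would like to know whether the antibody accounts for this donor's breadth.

A hasty report would call this a match because every virus the antibody neutralizes is also sensitive to plasma. That overlooks the 17 plasma-sensitive viruses it misses.

Such misses can be misleading when an antibody's curves level off below 50%, since real activity then yields no IC50. That calls for scoring at 20% absolute inhibition, validated with control antibodies. Your curves, however, either rise to essentially complete inhibition or never leave baseline. There is no partial activity for a lower cutoff to recover, so use the ordinary IC50 comparison.

1. Check that replicates agree, and fit each responding curve as y = T/[1 + (m/c)^h], where c is concentration, T the plateau, m the midpoint and h the slope.

2. Calculate IC50 = m × [50/(T − 50)]^(1/h), which will be close to m here. Record the flat curves as greater than 25 µg/mL.

3. Cross-tabulate the calls. You have 13 viruses sensitive to both samples, 17 to plasma only, none to antibody only and 10 to neither. The antibody therefore covers about 43% of the plasma-sensitive set.

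4. Calculate Spearman's correlation between IC50 and ID50 over all 40 viruses, tying resistant ones at the least potent rank. Dropping them would hide the disagreement. A dominant shared specificity predicts both extensive overlap and a strongly negative coefficient.

5. Report maximum inhibition for each virus, along with breadth at IC50 and IC80.

6. Test the plasma on existing epitope-mutant pseudoviruses that resist the antibody, alongside their parents. A fall in titer would show that this epitope contributes to plasma activity against those strains.

On your present data, this antibody accounts for only part of the breadth. Use the 17 missed viruses to screen further clones, which could be broader relatives or antibodies against other sites.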